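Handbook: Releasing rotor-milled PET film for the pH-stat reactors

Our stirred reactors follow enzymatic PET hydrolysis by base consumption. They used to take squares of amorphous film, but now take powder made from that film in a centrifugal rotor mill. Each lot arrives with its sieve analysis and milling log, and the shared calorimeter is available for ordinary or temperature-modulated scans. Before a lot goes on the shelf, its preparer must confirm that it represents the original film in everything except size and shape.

1. Set aside unmilled film as the reference. Pre-freeze the rest in liquid nitrogen and keep it cold while milling. Grinding, probably through frictional heat, can turn the mobile amorphous fraction (MAF), which enzymes attack readily, into a more resistant rigid amorphous fraction (RAF). Neither is crystalline, so crystallinity alone misses the change.

2. Dry film and powder at room temperature to avoid altering them. With heat capacity calibrated, scan three 5–10 mg portions of each from 0 to 300 °C at 10 °C/min. Analyze the first heating, since melting erases the milling history.

3. Measure the height of the glass-transition step. This is the decisive measurement, because only MAF contributes to it. Extrapolate the baselines from both sides to the midpoint, then divide their separation in W/g by 0.167 K/s to obtain ΔCp. If relaxation or cold-crystallization peaks distort the baselines, use the reversing signal of a modulated scan.

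4. Calculate all three fractions, so that rigid material is not counted as mobile. ΔHm and ΔHcc are the melting and cold-crystallization enthalpies.
   - Crystallinity is Xc = (ΔHm − |ΔHcc|)/(140 J/g).
   - The mobile share is MAF = ΔCp/(0.405 J/(g·K)).
   - The remainder is RAF = 1 − Xc − MAF.

5. Release the lot only when all three match the film. Reject it if MAF is down and RAF is up beyond measurement uncertainty, whatever Xc shows. Start with tolerances of three percentage points for Xc and five for the others. These are unvalidated, so refine them from replicate scatter. An error of 0.02 J/(g·K) in ΔCp alone moves MAF five points.

6. Test the limits by hydrolyzing pre-frozen and deliberately uncooled powder from one sieve fraction, checking whether product release follows MAF. The evidence for the degradability loss is thin, particle size may contribute, and calorimetry can miss damage confined to particle surfaces.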